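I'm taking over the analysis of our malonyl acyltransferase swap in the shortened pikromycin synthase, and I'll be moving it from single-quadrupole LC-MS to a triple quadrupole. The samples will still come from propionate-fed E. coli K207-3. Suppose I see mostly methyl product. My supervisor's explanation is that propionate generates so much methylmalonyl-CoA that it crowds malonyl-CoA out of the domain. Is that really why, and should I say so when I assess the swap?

That explanation is possible, but it hasn't been demonstrated. The module could instead have its own preference for methylmalonyl units, which extra malonyl-CoA overrides. A better ratio after supplementation would fit either account, and a more sensitive detector won't separate them.

What I can state is that malonyl-CoA supply limits the desmethyl product in these cultures. Raising it can move the ratio over a hundredfold in the desired direction, so even a perfectly measured propionate-only ratio could lead me to throw away a useful domain.

My next step is the same under both explanations. I'll use K207-3 carrying matC and matB for malonate import and activation. At an OD600 of about 0.6 in EZ-rich medium, I'll shift to 18 °C and add 0.1 mM IPTG and 20 mM propionate, with or without 20 mM neutral disodium malonate, each in triplicate. Six days later, I'll measure both titres and their molar ratio. If desmethyl titre and ratio go up, I'll write that the swap is usable with added malonyl-CoA supply and recommend that feed.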